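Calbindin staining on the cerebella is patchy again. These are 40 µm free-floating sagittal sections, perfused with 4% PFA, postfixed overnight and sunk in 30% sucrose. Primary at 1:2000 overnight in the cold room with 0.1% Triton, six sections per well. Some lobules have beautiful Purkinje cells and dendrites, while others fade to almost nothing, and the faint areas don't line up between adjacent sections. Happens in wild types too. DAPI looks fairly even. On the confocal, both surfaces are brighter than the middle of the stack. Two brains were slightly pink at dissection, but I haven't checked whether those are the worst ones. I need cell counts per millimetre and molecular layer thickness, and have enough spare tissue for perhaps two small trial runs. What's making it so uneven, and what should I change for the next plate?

My best bet is uneven antibody access. Sections stacking or folding in the well would explain patches that differ between neighbours, while bright surfaces with a dim middle point to poor penetration. DAPI is small enough to get in regardless.

1. Reduce crowding first. Use two or three sections in about 1 ml in a 12-well plate, shaking at every step so that they visibly move and stay submerged.
2. Improve penetration. Block for one to two hours in 5% normal serum with 0.3% Triton, and keep that Triton in both antibodies. Give the primary 48 to 72 hours at 4°C, still at 1:2000, and the secondary three to four hours at room temperature.
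3. Check fixation by comparing the pink brains with the rest on your existing slides. Poor perfusion is less likely, since it should affect the same regions in adjacent sections. If those two are worst, restaining may not rescue them, so apply an exclusion rule blind to genotype.

For the first trial, split adjacent sections from a well-perfused wild type between your current protocol, reduced crowding alone, and reduced crowding plus the penetration changes. Image them with identical settings. Fewer sections should remove the patches, and the full change should fill in the middle of the stack.

If that works, use the second run to confirm it on a mutant and a pink brain. Otherwise, try 1:1000 primary with and without retrieval in 10 mM citrate, pH 6, at 80°C for 20 to 30 minutes.

Avoid counting the patchy sections, because faint cells will look like cell loss. Use matched lobules in three or four vermal sections per mouse, dividing counts by the traced length of the Purkinje layer. You can probably measure molecular layer thickness from your existing DAPI, and cresyl violet is a good fallback for counts.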